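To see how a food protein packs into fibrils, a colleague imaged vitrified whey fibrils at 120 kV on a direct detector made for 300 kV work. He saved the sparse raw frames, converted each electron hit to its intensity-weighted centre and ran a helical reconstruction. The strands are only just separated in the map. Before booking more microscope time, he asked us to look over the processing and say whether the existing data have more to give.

The natural first move is to refine again with a finer sub-pixel grid. That would only record some wrong positions more precisely. In a wide hit, dim charge that is probably backscattered pulls the weighted centre away from the impact. The brightest pixel does clearly better, and the unweighted centre does worse.

Our main recommendation goes further. He should deposit every wide hit as a flat patch, with 1/N in each of its N pixels, and retain sub-pixel centres for compact hits. Poorly located electrons then supply coarse contrast while adding little noise to fine detail.

To do this, he should return to the gain-corrected frames, apply a threshold and join adjacent pixels into hits. Five pixels is a provisional lower limit for a wide hit. Both this limit and the order of the rules are known from just one detector model, so he should build maps for each size and rule, matching hit counts, segments and alignments. The boundary belongs where the half-map Fourier shell correlation (FSC) worsens abruptly. Weighting pixels by intensity I, as I^p/ΣI^p, is unlikely to improve on p = 0.

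Should his software demand coordinates, he can flag wide hits and use their brightest pixels. Their image then needs the Fourier filter w = sqrt[(SNR_wide/SNR_compact) × (NPS_compact/NPS_wide)] before summation. NPS means noise power spectrum, and each signal-to-noise ratio, SNR = 2FSC/(1 − FSC), comes from equal counts.

For validation, he should freeze the alignments, use every hit and plot the ratio of new to old SNR against frequency. This is steadier than a knife-edge test, and the advantage should grow towards Nyquist. Resolution itself may move by only a tenth of an ångström or so. He should then start again from motion correction, since improved alignment can add more, although chromatic aberration may set the final limit.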